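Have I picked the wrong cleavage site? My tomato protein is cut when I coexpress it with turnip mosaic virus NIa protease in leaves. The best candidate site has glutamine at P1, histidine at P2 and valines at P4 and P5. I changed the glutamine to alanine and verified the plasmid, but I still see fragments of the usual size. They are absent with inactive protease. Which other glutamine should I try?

Replacing only the P1 glutamine is the standard test, but it can create a new site beside the one it destroys, so your assignment may well be right. NIa favors valine at P4 and a small P1′, and occasionally accepts an unusual P1. Move your cut one residue upstream and the P5 valine becomes P4, histidine becomes P1, and your alanine becomes P1′. Those products would look identical on a gel.

Before trying other glutamines, change both P2 and P1 to alanine. Write out that mutant from P8 to P3′ and check shifts of one or two residues each way for any new pairing of a P4 valine with alanine, serine, glycine or threonine at P1′. Then test wild type and both mutants together against active and inactive protease, with tags at both ends. You want the fragments to disappear, since a stronger full-length band could just mean slower cutting.

This explanation is inferred from a single protein. Confirming it in yours would take terminal sequencing or mass spectrometry.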